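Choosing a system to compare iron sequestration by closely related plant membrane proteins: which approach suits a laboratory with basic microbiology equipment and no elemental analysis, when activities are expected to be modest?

I would use complementation of iron-sensitive ccc1Δ yeast, scored by liquid growth, which resolves modest differences better than spots.

- Start with ccc1Δ in DY150, a W303 derivative, and its wild-type parent. The BY4741 deletion-collection strain can give false negatives with some plant vacuolar iron transporter-like (VTL) proteins.
- Express every gene from the same vector, alongside empty vector and Arabidopsis VIT1, using at least three independent transformants each.
- Inoculate selective medium at OD600 0.05 with about 0, 0.5, 1, 2, 3 and 5 mM fresh ferrous sulfate. Read at 24 and 48 hours against matching blanks, because iron precipitates.
- Compare the doses that halve growth relative to each strain's unsupplemented culture.

Spot plates are better for screening many genes, or if precipitation spoils the readings. Since tolerance alone does not prove sequestration, add a colorimetric ferrozine assay on EDTA-washed, acid-extracted cells, and check protein levels and localisation before ranking activities.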